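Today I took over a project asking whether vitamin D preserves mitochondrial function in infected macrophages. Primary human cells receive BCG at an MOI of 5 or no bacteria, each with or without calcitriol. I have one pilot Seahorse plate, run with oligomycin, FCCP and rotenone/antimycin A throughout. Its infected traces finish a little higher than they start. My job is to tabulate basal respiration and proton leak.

The infected traces end above baseline with their mitochondria blocked. Subtracting that endpoint would make both parameters negative. FCCP followed by the inhibitors probably provoked an oxidative burst, and zeroing the answers would only hide it.

I will rerun all four groups, each with six extra wells receiving vehicle instead of FCCP, which also tests whether FCCP is responsible. Their mean normalized minimum after rotenone/antimycin A becomes that group's background. My table will show last baseline minus background as basal respiration, and oligomycin minimum minus background as leak.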